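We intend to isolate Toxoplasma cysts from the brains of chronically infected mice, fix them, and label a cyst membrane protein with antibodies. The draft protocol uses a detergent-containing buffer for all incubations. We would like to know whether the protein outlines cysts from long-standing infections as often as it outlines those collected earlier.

Counting outlines measures protein that is present, reachable and still detectable after staining. In mature cultured cysts, sustained detergent abolishes that last condition for peripheral GRA5, creating a false age trend. Brain cysts could behave similarly, so vary exposure within each age. Give one portion 0.01% saponin for 10 minutes and no further detergent. Process another as drafted, which also helps reveal the wall and any interior protein a pulse might miss. Match serum and imaging, and score blind. If outlines disappear only under sustained detergent, treat that loss as artificial and use the pulsed counts.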